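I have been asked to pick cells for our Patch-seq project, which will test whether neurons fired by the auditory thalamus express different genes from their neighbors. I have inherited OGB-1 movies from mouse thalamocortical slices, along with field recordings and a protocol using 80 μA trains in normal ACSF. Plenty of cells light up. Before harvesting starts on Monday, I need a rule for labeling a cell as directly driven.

Those labels would mostly reflect network bursts, or UP states. I can't simply stimulate less, since bursts often need less current than direct spikes, and I'd lose my targets. I'll find a current that reliably evokes UP states in normal ACSF but none in high-divalent ACSF (4 mM CaCl₂, 4.2 mM MgCl₂, no phosphate or sulfate). Once I've confirmed that the early field potential is unchanged, I'll pick cells in that solution, checking spike latency as I patch. Evidence for the threshold order is thin, so I'll also try a range of currents.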